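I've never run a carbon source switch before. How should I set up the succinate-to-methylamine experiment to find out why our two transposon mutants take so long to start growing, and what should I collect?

Switch washed, exponentially growing cells and follow viability and formaldehyde alongside OD, which will help separate slow induction from poisoning. I am assuming something like Methylobacterium extorquens at 30 °C.

1. Grow three independent cultures of the parent and each mutant in minimal medium with 3.5 mM succinate. Harvest all at about half their maximum OD, because preculture history strongly affects lag.

2. Spin at 4,000 g for 10 minutes and wash twice in warm, carbon-free medium, keeping handling times equal.

3. Resuspend at OD 0.05 in 50 mL with 15 mM methylamine hydrochloride in 250 mL flasks. Include a return to succinate to reveal handling damage or general sickness, a no-carbon control for growth on reserves, and uninoculated medium.

4. Read OD every two to three hours initially, continuing for up to 72 hours. A pilot growth curve is worth doing so that the interesting part doesn't fall overnight.

5. At 0, 2, 4, 8 and 24 hours, and at takeoff, plate dilutions on succinate and collect 1 mL of supernatant. Measure formaldehyde that day by Nash assay, with standards in methylamine medium, and freeze the rest for methylamine and formate.

6. Freeze pellets from parallel flasks before the switch, during the lag and at takeoff for RNA or enzyme assays.

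Steady counts with little methylamine use suggest slow induction, uptake or oxidation. Try methanol too, since a normal switch there points to a methylamine-specific step. A formaldehyde spike with falling counts suggests production is outrunning disposal, in which case less methylamine should help.

High formaldehyde in the medium can also come from cells that simply lose it too readily. If you see a spike, repeat at OD 0.2 for enough biomass, pellet 5 mL samples through the lag, bead-beat and assay the lysates with Purpald. More formaldehyde per cell than the parent supports poisoning, while normal levels with steady counts and high external formate suggest carbon loss.

Late growth can also come from a few suppressors. Passage the recovered cultures through succinate and repeat the switch: if the lag has gone, suspect a genetic change.

Meanwhile, map both insertions and plan to complement them, because transposons often disrupt expression of downstream genes too.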